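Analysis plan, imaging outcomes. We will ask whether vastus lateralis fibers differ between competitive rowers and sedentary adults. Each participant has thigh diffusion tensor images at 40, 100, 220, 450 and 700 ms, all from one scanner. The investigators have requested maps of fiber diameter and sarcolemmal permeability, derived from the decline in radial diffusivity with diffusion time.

Free diffusivity (D0) will be calibrated, because equating it with axial diffusivity probably overestimates it, biasing diameter downward and permeability upward. We will first fit all three random permeable barrier parameters to each participant's region-averaged radial curve. Voxelwise D0 will equal individual mean axial diffusivity beyond 50 ms multiplied by the cohort's fitted-D0-to-axial ratio, anticipated near 0.9. The membrane time scale τ will be restricted around regional estimates.

Groups will be compared on diameter only, as constrained permeability mostly restates D0 and the τ limits. Plausibility will not count as validation, since random parameters achieve it too.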